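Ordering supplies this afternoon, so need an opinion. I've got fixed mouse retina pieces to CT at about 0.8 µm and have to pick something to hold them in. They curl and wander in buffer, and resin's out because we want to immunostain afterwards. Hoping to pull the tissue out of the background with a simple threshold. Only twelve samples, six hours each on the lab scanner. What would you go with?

I'd go with paraffin, provided your immunostaining can be done on sections. It holds retina still for six hours, and dehydrated tissue is denser than wax, so you get contrast without a stain. Agarose would stop the wandering, but it looks almost identical to unstained wet tissue on CT, which defeats a simple threshold.

Order histology wax melting at about 56 °C, ethanol, xylene or a substitute, biopsy cassettes with foam pads, lens paper, charged slides and pH 6 citrate retrieval buffer. Hold each piece gently flat in lens paper between the pads. Take it through 50, 70, 95 and twice 100% ethanol for about 15 minutes each, two similar clearing steps, and three 30 minute wax changes. Embed without the paper, trim to a column 1 to 2 mm wide, and fix it firmly to a pin.

Start around 40 kV with little or no filtration, after an hour's settling in the cabinet. Take a quick preview and re-embed if there are bubbles or cracks against the tissue. Expect to denoise lightly before thresholding, and use phase retrieval if bright edge fringes interfere. The main costs are shrinkage, often 10 to 20% in length, and the need for antigen retrieval.

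If you need whole-mount staining or near-native thickness, or your antibodies dislike paraffin, use just-melted cocoa butter in a 4 mm straw, or 1.5% low-melting agarose in a sealed polyimide tube. Cocoa butter prevents drying and, although crystalline, gives a smooth background for thresholding at this resolution. Its effect on immunostaining is uncertain, so test that. For either, stain first in buffered Lugol's at about 0.5% iodine for a few hours, rinse briefly and scan promptly, because iodine can leach out. Sodium thiosulfate at 1 to 2% removes the colour afterwards, although some epitopes may not recover. Wrap the tube in a few layers of reflective Mylar, since radiant heat from the source can blur and deform thin, moist layers. Those supplies are cheap enough to add today as a backup.

Before committing all twelve, take one spare piece through the full scan, threshold and your fussiest antibody, alongside an unscanned piece processed the same way. That will show whether any lost staining comes from the processing or the X-rays.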